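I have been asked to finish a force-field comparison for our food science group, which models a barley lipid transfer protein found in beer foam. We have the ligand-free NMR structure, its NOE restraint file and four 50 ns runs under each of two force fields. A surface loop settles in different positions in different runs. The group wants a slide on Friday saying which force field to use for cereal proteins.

I need to turn each set of four runs into one ensemble before counting any violations. The spectrometer averaged over loop positions, and a contact made in only one run may be enough to satisfy its bound. Separate scoring would penalize the other three unfairly.

For every restraint, I will average distance^−p over all analyzed frames from the four runs and raise the result to −1/p. My windows are much longer than this small protein's tumbling time, so p is 6. The score is the summed excess over the bounds divided by the total restraint count. I must see whether the file already includes pseudoatom corrections.

Next I will sort the violations by size. Several on one aromatic ring would send me back to its assignment. Any defensible change goes into both analyses, with the original scores shown too. I will also drop each run in turn to see whether the preference holds.

Friday's slide can speak only for this protein. Another might reverse the order, so advice on cereal proteins would take dozens of them, structural metrics alongside NOEs, and a mixed-effects model that accounts for protein differences.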